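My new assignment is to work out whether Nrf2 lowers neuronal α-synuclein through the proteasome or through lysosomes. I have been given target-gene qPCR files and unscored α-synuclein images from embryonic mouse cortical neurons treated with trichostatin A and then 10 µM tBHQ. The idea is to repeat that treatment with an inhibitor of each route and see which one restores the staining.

An inhibitor can only reverse a reduction that exists. With this regimen there may be none, however good the qPCR looks, and I might wrongly dismiss both routes. At that dose tBHQ begins to injure neurons, and oxidative stress could be promoting aggregation while Nrf2 opposes it. That mechanism is unconfirmed, but I can score the images to check the reduction itself.

The inhibitors must wait for an activator comparison. I'll expose separate astrocyte and pure neuronal plates for 8 hours to 1, 10 or 50 µM tBHQ, or 5, 50 or 250 nM CDDO-TFEA. Among doses that induce astrocyte Srxn1 equally well, I need one that leaves neuronal Jun at baseline and survival intact at 24–48 hours. The likely winner is 250 nM CDDO-TFEA.

Next I'll establish that 8 hours of 1 µM trichostatin A, followed by 24 hours of activator, reduces α-synuclein in wild-type but not Nrf2-knockout neurons. That gives me something to block. Since staining reports burden, any claim about degradation rate will also need a turnover assay.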